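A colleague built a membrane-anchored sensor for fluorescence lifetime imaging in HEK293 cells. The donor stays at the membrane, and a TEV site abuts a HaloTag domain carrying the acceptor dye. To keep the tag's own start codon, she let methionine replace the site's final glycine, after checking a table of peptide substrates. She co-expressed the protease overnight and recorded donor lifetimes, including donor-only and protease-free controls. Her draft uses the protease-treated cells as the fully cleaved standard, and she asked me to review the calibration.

A donor's decay combines light from cut and uncut sensors, so the treated cells provide that standard only if cleavage has finished. Here it may hardly have started. A site against a folded domain can remain mostly intact overnight, probably through poor access. Methionine after the cut, though acceptable in peptides, can then remove nearly all the remaining cleavage.

I asked her to calculate E = 1 − τ(sensor)/τ(donor only) from amplitude-weighted lifetimes, followed by R = E(with protease)/E(without protease). A large R should be read as uncut sensor unless shown otherwise. If it keeps falling with more protease plasmid, there is no plateau to calibrate against.

My main recommendation was to restore glycine and add a charged spacer of about ten residues before HaloTag. She should compare both versions at the same subsaturating dose, seeking uniformly near-zero R. Separate intensity images should show a calibrated whole-cell donor-to-acceptor ratio near one, indicating that the released tag survives. Support for the spacer comes from few constructs, so her sensor needs these checks.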